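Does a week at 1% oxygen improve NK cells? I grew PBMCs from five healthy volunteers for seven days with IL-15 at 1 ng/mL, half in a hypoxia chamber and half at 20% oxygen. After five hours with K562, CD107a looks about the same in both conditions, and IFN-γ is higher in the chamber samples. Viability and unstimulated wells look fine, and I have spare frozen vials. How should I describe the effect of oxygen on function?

NK cells make less cytokine with successive divisions, and in these cultures it is mainly the 20% cells that divide. Your higher IFN-γ may therefore reflect a fading control. Division explains the matching CD107a less well, but that is also typical of day 7.

Thaw the spare vials, label whole PBMCs with a proliferation dye, and harvest on days 3 and 7. Keep each sample at its own oxygen level during the challenge. For each volunteer, divide the background-subtracted percentage of responding NK cells at 1% by that at 20%, and plot the two arms as well.

Use day 3 to judge suppression by flow, when both markers should give ratios below 1. On day 7, compare IFN-γ between cells that have divided equally often. If the hypoxic advantage shrinks, proliferation is implicated. The supporting evidence is thin, so this check matters.

Before writing that function is preserved, count dead targets. Hypoxic NK cells can degranulate normally on day 7 yet carry less granzyme B and kill poorly.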